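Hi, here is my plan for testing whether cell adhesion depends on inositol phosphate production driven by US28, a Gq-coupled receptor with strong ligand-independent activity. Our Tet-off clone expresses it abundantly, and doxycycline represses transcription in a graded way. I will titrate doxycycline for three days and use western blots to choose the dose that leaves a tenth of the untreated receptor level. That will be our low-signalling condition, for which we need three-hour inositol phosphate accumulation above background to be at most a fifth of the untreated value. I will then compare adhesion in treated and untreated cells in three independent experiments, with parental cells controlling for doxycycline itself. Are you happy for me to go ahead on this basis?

Your plan depends on a tenth of the receptor giving no more than a fifth of the signal, so that is the step to examine. If signalling were proportional to receptor level, you would meet the target with a twofold margin.

Some possible problems fall away quickly. Slow loss of existing receptor is covered, because you measure protein after three days instead of assuming that it follows transcription. Parental cells address the direct effects of doxycycline. Ligand in the medium is not central either, since US28 signals strongly without it.

Proportionality itself is much less secure. You have an abundant, constitutively active receptor feeding an amplifying pathway with limited amounts of Gq, phospholipase C and lipid substrate. Untreated cells may sit well up on the plateau, where most receptor can be removed with little loss of output. For illustration, with a simple saturating response and an untreated level ten times that needed for half-maximal signalling, a tenfold reduction leaves 55% of the signal. On that same curve shape, you only meet your target if the starting level is at most about 1.25 times the half-maximal level. A three-hour accumulation could flatten the difference further if the precursor pool runs down in untreated cells.

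I cannot tell where your clone lies on that curve, but abundant expression makes missing the target a substantial risk, and a western blot cannot detect it. Unchanged adhesion would then look like independence from inositol phosphates when both groups were still signalling strongly. Three independent experiments would only reproduce that mistake.

So I would not go ahead with the dose chosen by blot. Run the same three-day titration, extending it to full repression, and choose the dose by measuring three-hour inositol phosphate accumulation directly, normalised to cell number and with matched parental background subtracted. Take the lowest dose that reliably leaves a fifth or less, even if the receptor is then barely visible, and proceed with your adhesion comparison. If full repression cannot reach that level, this clone cannot supply your low-signalling condition.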